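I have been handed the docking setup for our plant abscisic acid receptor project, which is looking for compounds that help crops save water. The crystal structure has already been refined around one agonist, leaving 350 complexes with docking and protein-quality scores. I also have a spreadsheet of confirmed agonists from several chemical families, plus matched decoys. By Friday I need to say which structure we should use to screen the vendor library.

A quick shortlist based on ligand RMSD could throw away my best model. I will delete the agonist before screening, and the pocket left by a flipped pose, or one missing a canonical contact, may suit other families. A near-native model may even screen worse than the crystal.

So I need variety, followed by a test. I'll keep about 25 complexes, weighting normalized docking and protein-quality scores equally. I'll record each one's contacts by residue and interaction type, then cluster these fingerprints hierarchically by Jaccard distance, 1 − shared contacts/contacts in either, cutting near 0.6. Every cluster's best scorer goes forward, even if it sits alone and looks wrong to me.

Next I'll dock agonists and decoys into those pockets and the crystal, keep the best of three runs, and compare early recovery overall and by family. If the crystal wins, it stays.

Support for this is narrow and comes from GPCRs, so I should reserve some agonists now to check that my choice holds for a plant protein.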